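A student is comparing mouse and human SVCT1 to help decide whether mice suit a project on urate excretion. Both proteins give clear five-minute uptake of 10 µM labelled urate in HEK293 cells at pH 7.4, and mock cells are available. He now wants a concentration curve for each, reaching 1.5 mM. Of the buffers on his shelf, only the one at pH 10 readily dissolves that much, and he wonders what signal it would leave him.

**What is wrong with the usual estimate, which halves uptake for dianion formation and deducts more for stress?** It assumes that transport follows bulk monoanion and peaks at neutrality. Both proteins should actually retain roughly full activity over five minutes.

**How should he confirm this?** Evidence is limited, so he should compare mock-subtracted tracer uptake at both pH values, with sodium matched, looking for intact cells and a ratio near one.

**What follows if it holds?** He can run both curves in alkaline buffer, labelling the constants as pH 10 values.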